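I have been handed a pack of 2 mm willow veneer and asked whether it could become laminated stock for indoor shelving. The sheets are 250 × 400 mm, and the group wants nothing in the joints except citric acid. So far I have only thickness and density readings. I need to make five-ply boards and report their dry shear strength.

Most people would start by wetting both sides of every joint for good coverage. I won't, because poplar bonded that way with citric acid alone is prone to falling apart. My default is one coated surface against untreated wood.

At 134 g/m², each coated face needs 13.4 g of 50% solution. I will spray and mark the tops of four sheets, protect their undersides and leave the fifth bare. After six hours at 60 °C, they get stacked marks up, grain aligned, with the bare sheet last. Pressing at 180 °C runs through 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. The wood itself supplies the adhesive polymers, so the faces must meet tightly.

Willow needs its own check, though. Even in poplar the warning is qualitative, and either placement or the doubled dose could be responsible. I will press replicates with a full dose on one face, half on each and a full dose on each, all processed identically. Then I will examine edges and compare shear with the 1 N/mm² minimum.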